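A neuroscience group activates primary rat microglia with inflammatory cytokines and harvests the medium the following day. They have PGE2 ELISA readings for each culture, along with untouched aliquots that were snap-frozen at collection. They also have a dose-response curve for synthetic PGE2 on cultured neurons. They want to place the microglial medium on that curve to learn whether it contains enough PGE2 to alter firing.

Remeasure the medium by liquid chromatography with tandem mass spectrometry (LC-MS/MS), using deuterated PGE2-d4 as an internal standard. The reason follows from how each signal arises.

Cyclooxygenase supplies a precursor shared by PGE2, PGD2 and thromboxane. An antibody reports approximately E = P + Σcᵢxᵢ, where P is the PGE2 concentration, xᵢ is that of a related lipid, and cᵢ is its cross-reactivity. The sum is unknown, so E could place the medium too high on the neuronal curve.

Chromatography removes that sum by separating the lipids. Confirm the separation of PGD2 from PGE2 with authentic standards, because they share a mass transition. Extraction introduces losses, so first add a known 2–3 ng of PGE2-d4 per mL. Both forms lose the same fraction, leaving their peak area ratio unchanged. A standard curve converts that ratio to nanograms. Divide by the original milliliters and multiply by 2.84 to get P in nM.

Reports of overestimation are inconsistent, and this explanation is unproven. Check E/P in paired microglial aliquots, where values near one would support the kit.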